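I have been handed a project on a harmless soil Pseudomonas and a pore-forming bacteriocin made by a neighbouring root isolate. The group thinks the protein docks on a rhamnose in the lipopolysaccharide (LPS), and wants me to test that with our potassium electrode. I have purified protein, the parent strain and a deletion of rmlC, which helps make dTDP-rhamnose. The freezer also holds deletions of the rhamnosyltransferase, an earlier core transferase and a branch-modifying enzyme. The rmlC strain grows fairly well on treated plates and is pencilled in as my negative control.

Before booking the electrode, I should ask what each deletion removes. Without the transferase, the sugar is not attached. Without RmlC, the precursor supply is cut, and a trickle might survive. Taking the E. coli figure of a million LPS molecules per cell, a hypothetical 1% remainder would outnumber a dose of 100 molecules per cell a hundredfold. I could see a full response and wrongly dismiss rhamnose.

Colicin N is my warning. In E. coli K-12, the supply mutant ΔgalU releases potassium almost like wild type, while the transferase mutants ΔwaaG and ΔwaaF do not respond. Yet ΔgalU and ΔwaaG both look partly sensitive by growth. Growth can also hide a real efflux defect, so our plates cannot choose my control. That is one colicin at one low dose, and I must find out whether rmlC behaves similarly.

1. I will label each gene as a backbone transferase, branch modifier or precursor supplier.
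2. My candidate negatives will be the two transferase deletions, preferably one resistant in both assays. The others count as possible responders.
3. I will pilot every strain at my intended dose and duration. Moles to add equal molecules per cell times cell number, divided by Avogadro's number.
4. I will start from the E. coli conditions, with five billion washed, mid-log cells in 6 ml of low-salt buffer, but at my organism's growth temperature. After about five minutes of potassium uptake and a minute of stable baseline, I will add protein and record every five seconds.
5. I will zero traces at addition, subtract untreated drift and divide each initial slope by the parent's, using at least three independent runs. Only a strain matching its untreated control counts as a non-responder.
6. If ΔrmlC responds, I will compare it with the rhamnosyltransferase deletion and examine its LPS for remaining rhamnose before drawing any conclusion.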